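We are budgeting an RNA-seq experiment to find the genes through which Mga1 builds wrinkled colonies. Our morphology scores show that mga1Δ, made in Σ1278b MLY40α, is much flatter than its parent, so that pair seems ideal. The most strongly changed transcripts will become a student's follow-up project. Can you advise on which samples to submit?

Settle the genotypes before paying for libraries. MLY40α has a truncating RIM15 allele, 1216G>T, that is absent from its supposed twin MLY41a. It leaves colonies almost unchanged until MGA1 or TPK2 is also lost, when an otherwise faint defect becomes pronounced. Your pair would reveal what losing Mga1 does in cells already defective for Rim15, and the student could chase targets that matter only there.

First, sequence RIM15 in both parents and your knockout. Next, rebuild mga1Δ in confirmed RIM15⁺ MLY41a. Grow it alongside that parent on yeast extract and peptone agar containing 0.5% glucose, and grade coded colonies on day six. Expect a subtle difference or none. Replicate cultures of this pair are the samples for studying Mga1 alone.

If the flattening is what interests you, submit wild type, mga1Δ, rim15Δ and the double mutant, and fit an interaction term for each transcript. Use MATa haploids throughout, since MATα brings its own small reduction in complexity. The known synergy rests on visual colony scores, so whether expression behaves similarly is something these samples must test.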